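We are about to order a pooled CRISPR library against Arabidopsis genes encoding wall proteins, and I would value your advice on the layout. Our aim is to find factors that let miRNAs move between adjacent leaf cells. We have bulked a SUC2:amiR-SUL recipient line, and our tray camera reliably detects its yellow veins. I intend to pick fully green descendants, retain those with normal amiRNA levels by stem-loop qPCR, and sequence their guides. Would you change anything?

Switch the recipient to an epidermal ATML1:amiR-SUL line before transforming. Its amiRNA must cross secondary plasmodesmata to bleach the mesophyll. With SUC2, RNA also reaches young leaves through primary plasmodesmata and the phloem, so real movement mutants can keep their yellow veins.

Choose a fertile, well-bleached, single-locus line. Confirm that the duplex-binding protein P19, expressed from the mesophyll CA1 promoter, reduces bleaching and that a binding-defective version fails to.

Have the camera report chlorotic area divided by rosette area, and select partial regreening across the blade. Fully green movement mutants are unlikely, given redundancy and the lethality of severe defects.

Replace your abundance filter too, as it could remove true hits. Measure amiRNA in mesophyll and epidermis separately, and pursue plants whose mesophyll/epidermis ratio is below the parent's, using hemizygotes as a dose control. Require normal AGO1 loading and, ideally, intact epidermal silencing.

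The evidence for this reporter's advantage is still thin, so pilot a small pool and cross any hits to your SUC2 line for comparison.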